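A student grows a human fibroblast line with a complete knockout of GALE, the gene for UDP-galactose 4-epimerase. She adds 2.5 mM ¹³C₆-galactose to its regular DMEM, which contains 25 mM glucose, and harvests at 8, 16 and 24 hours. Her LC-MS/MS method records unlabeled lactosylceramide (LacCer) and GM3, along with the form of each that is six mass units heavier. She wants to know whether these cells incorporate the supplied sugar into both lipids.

**1. When does recording only M+6 miss much of the labeled LacCer and GM3?**

It does so when cells convert labeled UDP-galactose into UDP-glucose, as ordinary fibroblasts do even in high glucose. Both the glucose and the galactose of the lipid then acquire label, and most of the labeled product appears at M+12.

**2. Does that apply to her cells?**

No. The conversion requires the epimerase, which this line lacks. The tracer still reaches UDP-galactose, but it has no direct route into the glucose position. LacCer and GM3 each contain one galactose, so M+6 is the expected product and her method is suitable.

**3. How should she analyze the samples?**

She should proceed as planned, integrating each singly charged labeled species at its unlabeled m/z plus 6.02. She then normalizes to the internal standard and to protein, subtracts the background from cells given no tracer, and plots the amount against time. A rise in both lipids shows that the sugar is being incorporated. Absolute flux would also require a measurement of precursor enrichment.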